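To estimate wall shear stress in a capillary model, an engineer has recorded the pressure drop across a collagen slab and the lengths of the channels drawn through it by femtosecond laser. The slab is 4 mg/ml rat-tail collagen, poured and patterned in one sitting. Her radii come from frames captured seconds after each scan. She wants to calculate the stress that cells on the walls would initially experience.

Begin with a force balance. For steady flow through a cylinder of radius r and length L, pressure drop ΔP balances wall stress τ:

ΔP·πr² = τ·2πrL, so τ = ΔP·r/(2L).

Here r must describe a liquid-filled lumen. Her frames instead capture a cavity supported by laser-generated gas. Write r = f·r₀, where r₀ is that early radius and f is the fraction retained after the gas disappears. Newly set collagen closes, so f approaches zero and there is no channel flow to calculate.

Since no correction factor restores a missing lumen, the gel must become able to hold its shape before writing. She should therefore set another slab, age it hydrated for about 24 hours, and calibrate and pattern at that age. After bubble clearance, which may need two hours, she should measure r by confocal reflectance, expecting roughly 4 µm. The formula applies only to channels that then transmit 0.5 µm beads.

How f depends on age is known only qualitatively. Justifying less waiting requires repeating these measurements on identical channels written at several ages.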